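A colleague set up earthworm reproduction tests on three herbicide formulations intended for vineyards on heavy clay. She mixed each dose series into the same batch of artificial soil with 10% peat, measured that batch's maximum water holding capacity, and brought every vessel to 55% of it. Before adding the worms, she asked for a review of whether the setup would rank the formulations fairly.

Her moisture setting is sound. A fixed percentage misleads when natural soils enter the test, because their pores can hold water much more tightly. They may need 65–80% of capacity to match the suction of artificial soil, about pF 1.6. Here the clay is only where the products will be used. Every worm will live in one batch of artificial soil, for which 40–60% is appropriate, so equal water content already gives comparable water availability. She should add the worms, keep the vessels at 55% by weighing, and compare the formulations as planned.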